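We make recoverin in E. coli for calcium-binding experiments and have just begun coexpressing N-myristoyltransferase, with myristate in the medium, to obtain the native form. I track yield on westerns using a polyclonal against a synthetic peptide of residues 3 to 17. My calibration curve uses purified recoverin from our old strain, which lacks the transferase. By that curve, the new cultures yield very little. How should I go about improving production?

Find out whether the yield really fell before changing the cultures. Your calibrant lacks myristate, and a serum against an unmodified N-terminal peptide can nearly fail to recognize the acylated product. Neither SDS nor an immunogen starting after Gly2 rules this out. Support for this is limited to one antiserum, so test your own.

1. Purify recoverin from both strains, following it by Coomassie staining.
2. Measure intact masses. Your modified standard should be essentially all in the form that is 210 Da heavier.
3. Run serial dilutions of both preparations for western blotting and total-protein staining.
4. Using points in the linear range, calculate western signal per unit of stain. Divide the modified value by the unmodified value to get r.

An r close to one validates your curve, and you can start optimizing expression. An r close to zero means you have mostly been measuring leftover unmodified recoverin, so better myristoylation would look like worse production. In that case, measure yield by staining or with an antibody to a distant epitope.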